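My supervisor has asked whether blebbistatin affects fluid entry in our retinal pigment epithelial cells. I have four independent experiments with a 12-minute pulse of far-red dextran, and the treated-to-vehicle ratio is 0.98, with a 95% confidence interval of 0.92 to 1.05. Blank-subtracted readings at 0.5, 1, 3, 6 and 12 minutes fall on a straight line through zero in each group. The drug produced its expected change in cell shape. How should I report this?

The natural first move is to compare the 12-minute endpoints, and here that is right. Such comparisons mislead when cells rapidly expel dextran and a drug slows both exit and entry, masking a defect. Appreciable exit would bend the control curve toward a plateau. Both your curves are straight from half a minute onward, so the endpoint reflects entry, and you need no shorter pulse or efflux chase. Report the ratio, its interval and the time course, and conclude that this dose has little or no effect on fluid entry.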